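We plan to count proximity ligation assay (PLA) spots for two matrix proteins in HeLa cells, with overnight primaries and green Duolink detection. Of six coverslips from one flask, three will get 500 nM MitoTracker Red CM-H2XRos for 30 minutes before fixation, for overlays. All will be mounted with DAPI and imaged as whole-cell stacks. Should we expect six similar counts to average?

Not necessarily. Half your replicates receive a reagent that the others don't. Even something added merely to make a structure visible is a treatment, and can shift another assay's output.

In your case, expect the three stained coverslips to read lower, because this MitoTracker loading can reduce PLA spot numbers. That is known from limited experience, and neither the cause nor the size is established. Averaging all six would risk understating the count and mistaking a staining effect for variation between coverslips.

Calculate spots per cell from the three unstained coverslips alone, using maximum projections and one threshold set on dye-free negative controls. Take the stained three through the PLA alongside them, but use those only to measure mitochondrial volume and to show, in single optical planes, that the spots lie in mitochondria.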